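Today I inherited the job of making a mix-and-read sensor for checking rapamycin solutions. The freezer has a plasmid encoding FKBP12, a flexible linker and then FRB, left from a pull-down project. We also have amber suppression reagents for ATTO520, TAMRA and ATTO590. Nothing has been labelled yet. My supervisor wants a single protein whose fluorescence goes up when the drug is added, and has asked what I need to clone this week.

Adding a label to the front of the old plasmid would be quickest, but it would put the dye beside FKBP12, which has only one tryptophan. FRB has four. Binding can only relieve quenching that was there to begin with, and tryptophan quenches at very short range, so swapping the domains is worth the cloning.

The new chain will start with a short tag containing one amber codon and a spacer of roughly eight residues. FRB comes next, then roughly fifteen flexible residues, FKBP12 and a C-terminal tag that lets me discard truncated products. I will try ATTO520 first.

Having spare dye is no reason to label the linker too. That tends to weaken this pair's response, possibly because the dyes keep quenching each other after the drug binds.

I will test 0.5 nM sensor in PBS with 0.05% Tween 20 and 1% BSA at 25 °C, reading two minutes after adding 1 µM rapamycin or solvent alone. A titration will follow. I should tell my supervisor that brightening by about half would be a good outcome.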